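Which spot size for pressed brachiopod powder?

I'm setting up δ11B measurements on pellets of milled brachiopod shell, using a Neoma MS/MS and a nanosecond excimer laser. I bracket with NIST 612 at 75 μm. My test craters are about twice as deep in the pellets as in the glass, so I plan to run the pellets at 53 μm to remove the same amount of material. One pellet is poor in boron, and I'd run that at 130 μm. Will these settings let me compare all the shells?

Best answer: Use one diameter for every pellet and the glass. Balancing ablated mass helped on older spectrometers, but on your setup it is beam size that needs to match, even when a pellet ablates twice as fast. Dropping to 53 μm is unlikely to add resolvable bias, but it costs precision for no benefit.

The 130 μm spot is the bigger problem. Plasma loading would suggest a low result, yet on the Neoma MS/MS carbonate δ11B goes up when the sample beam exceeds the glass beam. Your boron-poor shell could look heavier than the rest purely through your settings.

Let that shell decide the size, aiming for about 40 mV of 11B on 10^11 Ω amplifiers. Set the glass within 10 μm of it, and share fluence, repetition rate and ablation mode throughout. Then confirm accuracy with a pelleted carbonate of known δ11B, especially if you go beyond 80 μm.

Don't borrow a correction factor. The rise is documented for very few materials, and its slope depends on material and mode.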